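A microscopist naturally assumes that mild detergent merely lets antibodies in. Yet saponin, kept in every buffer, can remove a membrane-associated protein from the rim of older Toxoplasma cysts, so that it seems to have moved inward. A brief pulse preserves it. In general, a step that opens up a sample can also carry off the thing being sought.

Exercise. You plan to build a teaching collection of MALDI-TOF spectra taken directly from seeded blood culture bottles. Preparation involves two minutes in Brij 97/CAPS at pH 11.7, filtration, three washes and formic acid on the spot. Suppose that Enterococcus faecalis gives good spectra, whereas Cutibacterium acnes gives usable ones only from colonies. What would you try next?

Solution. The alkaline detergent matches the saponin, and the bacteria match the vanishing protein. It is tempting to blame a stubborn wall and extract harder, but that cannot restore material already lost. Unlike the staining, this exposure is already brief, so shortening it is no assured cure.

This buffer can prevent identification of C. acnes, and frequently Neisseria meningitidis, reportedly because they lyse and escape the filter. Wall type does not foretell which species suffer, and not every laboratory sees the problem. For each failing species, divide a blood-free suspension equally between buffer and saline, filter, and compare spectra and cells retained, counting microscopically. If only the buffer portion fails, validate milder lysis or detergent-free differential centrifugation, using colony spectra in the meantime.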